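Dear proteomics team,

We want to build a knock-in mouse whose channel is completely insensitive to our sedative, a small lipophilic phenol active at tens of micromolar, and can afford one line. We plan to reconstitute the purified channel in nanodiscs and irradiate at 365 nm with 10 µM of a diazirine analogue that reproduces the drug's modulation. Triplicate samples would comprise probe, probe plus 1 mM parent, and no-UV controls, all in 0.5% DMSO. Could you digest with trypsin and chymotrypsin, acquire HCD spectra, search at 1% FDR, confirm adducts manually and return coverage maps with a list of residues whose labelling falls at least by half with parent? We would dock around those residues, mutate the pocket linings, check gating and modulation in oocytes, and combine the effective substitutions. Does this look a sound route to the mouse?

Let's work backwards from the mouse. Complete insensitivity means disabling every site that can sustain modulation, so a missed pocket could cost us much more than a false hit.

We can start with what else is in the tube. DMSO is low and matched throughout, and a simple phenol barely absorbs at 365 nm, so the parent should not shade the probe. At 1 mM, however, it will load the nanodisc lipid and may shift the channel's conformation, reducing labelling without competing directly. That could give us false pockets, but the oocyte work should remove most of them. Conversely, lipid can soak up competitor, leaving a real site short of the twofold cutoff.

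Now consider what the label does to a peptide. We are attaching a greasy group to transmembrane fragments that are already hard to recover. It can hinder cleavage and strand them on plastic or the column, and some adducts fall off during HCD, erasing their position. Two proteases help, but coverage maps mostly reflect unlabelled peptides, so a region can look well covered while its labelled form is invisible. Manual confirmation cannot recover those losses. The diazirine also favours certain side chains and can be quenched by water or lipid, so it may occupy a pocket without marking it. Reproducing the drug's modulation does not exclude that.

We could therefore combine several effective substitutions and still leave a working site, or create a gating defect absent from the single mutants.

I am fairly confident that this will find useful sites, but the risk of an incomplete list warrants two precautions. First, we should search for adduct neutral losses and retain labelled peptides even when localisation or competition is weak. Second, we should commission the mouse only after the final combined mutant, with its native partner subunits, shows normal gating and no response to the parent through and above sedative concentrations. Any residual response would send us back to look for another site.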